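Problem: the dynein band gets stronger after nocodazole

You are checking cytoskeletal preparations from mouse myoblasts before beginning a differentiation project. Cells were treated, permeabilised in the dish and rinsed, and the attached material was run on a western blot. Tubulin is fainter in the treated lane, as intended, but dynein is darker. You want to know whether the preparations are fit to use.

Likely cause: The preparation may be fine. Nuclei stay attached, and nocodazole promotes dynein recruitment to their envelopes, much as happens at nuclear pores in G2. That pool resists extraction. Because the lane combines all retained structures, the band darkens whenever nuclear gain exceeds microtubule loss. Reloading to equalise dynein would distort every other comparison.

What to do:

1. Check the treatment by staining tubulin. Titrate from 6 µM nocodazole for one hour, allowing for a few stable survivors. Run vehicle and taxol (6 µM, 30 minutes) alongside.
2. Standardise extraction at five minutes and 4°C. Use 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, with NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol at 0.1% each. Collect the residue in 8 M urea.
3. Judge success by loss of tubulin together with EML4 or MAP4. Retire dynein as both loading control and positive control.
4. Reprobe for dynactin, BICD2 and LIS1. A shared increase points to relocation of the motor with its partners.
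5. Make the decisive check by staining DYNC1LI1 in intact and extracted cells, with and without nocodazole. Look for a drug-induced nuclear rim that withstands detergent.
6. Read decreases in other proteins as suggesting microtubule association. Do not insist on a taxol increase, as real binders including EB3 are displaced.
7. If you extend the work to proteomics, combine isotope-labelled residues equally and sort replicate, normalised log2(drug/vehicle) values by nocodazole depletion. Test sliding ten-protein windows for microtubule annotation enrichment, stopping where it is absent ten times running.

Limits: The extraction evidence is from one human cell line, and the partners' destination is partly inferred. Measure the effect in your myoblasts, particularly as they leave the cell cycle. A flat or rising band never rules out binding, and weak binders may rinse off. If you removed nuclei before pelleting microtubules, seek another explanation.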